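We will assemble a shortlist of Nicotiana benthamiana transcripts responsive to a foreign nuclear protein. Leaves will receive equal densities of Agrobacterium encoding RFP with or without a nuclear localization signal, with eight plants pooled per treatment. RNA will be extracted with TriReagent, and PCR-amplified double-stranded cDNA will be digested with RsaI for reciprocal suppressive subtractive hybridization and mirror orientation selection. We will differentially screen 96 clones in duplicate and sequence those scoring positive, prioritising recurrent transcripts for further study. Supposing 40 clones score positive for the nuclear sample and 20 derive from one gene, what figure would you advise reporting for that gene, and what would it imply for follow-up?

Suppressive subtractive hybridization enriches cDNA fragments that are more abundant in one sample than in the other, while partly equalising abundant and rare sequences. Mirror orientation selection removes much of the background that amplifies by chance, and differential screening then tests the surviving clones individually. How often a gene appears depends on its differential expression, but also on its starting abundance, the number of RsaI fragments it yields and how well they amplify and clone.

The figure to report is therefore 20 of 40 positive clones, or 50%, stating that 96 were screened. This describes the gene's representation among the positives and does not convert into a fold induction. It is also useful to say whether the 20 clones represent one RsaI fragment or several, as recovery of different fragments adds support.

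Could amplification bias or incomplete subtraction have put an unchanged transcript at the top? Such a transcript would have to survive subtraction and mirror orientation selection, then repeatedly hybridize more strongly with the nuclear-sample probe in a duplicate screen. An abundant transcript that simply escaped subtraction would tend to appear in both directions and give signal with both probes, so the reciprocal design would usually reject it. Bias could well affect whether a gene contributes 10 clones or 20, but it is much less likely to produce this whole pattern. The remaining risk is acceptable for a shortlist, whose purpose is to choose what to measure next.

The design suits that purpose, and this gene should be the first candidate for follow-up as a transcript upregulated by nuclear-targeted RFP. Measure the size of its response by RT-qPCR on unamplified cDNA from independently infiltrated plants, and keep the less frequent positives on the list behind it.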